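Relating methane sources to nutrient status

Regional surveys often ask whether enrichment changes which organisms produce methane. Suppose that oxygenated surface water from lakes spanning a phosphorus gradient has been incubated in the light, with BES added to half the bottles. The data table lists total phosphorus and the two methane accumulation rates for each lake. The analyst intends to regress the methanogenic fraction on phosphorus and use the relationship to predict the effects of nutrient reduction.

The table does not contain a methanogenic fraction. Besides suppressing methanogens, BES can drive production well above the control rate, even where no methanogen activity can be found. The apparent fraction is really:

(control rate − BES rate) / control rate = (eM − S) / control rate

Here eM is the inhibited part of methanogenesis and S is net production induced by BES. A trend with phosphorus could arise entirely from S. By inference, a zero could also represent effective inhibition cancelled by stimulation.

Label this variable as the relative net BES effect. Retain negative values, use two-sided tests, and resample on several dates. No single correction will serve, since stimulation differs even within one lake.

To address the ecological question, quantify mcrA and methanogen 16S rRNA genes and transcripts in each lake's unamended bottles before and after incubation. Classify the contribution as probably minor where adequately sensitive assays are negative, present but unquantified where expression accompanies a BES decrease, and otherwise unresolved. Relate those categories to phosphorus.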